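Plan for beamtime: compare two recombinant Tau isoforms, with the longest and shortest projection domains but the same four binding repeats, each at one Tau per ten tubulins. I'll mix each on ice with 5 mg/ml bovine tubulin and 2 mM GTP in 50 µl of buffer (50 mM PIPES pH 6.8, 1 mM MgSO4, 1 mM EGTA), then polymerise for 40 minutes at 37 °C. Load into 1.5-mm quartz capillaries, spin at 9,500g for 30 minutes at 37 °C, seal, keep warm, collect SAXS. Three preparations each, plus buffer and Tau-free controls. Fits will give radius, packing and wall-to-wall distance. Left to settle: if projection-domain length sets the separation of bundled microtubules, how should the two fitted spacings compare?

Tau's repeats bind the microtubule while its projection domain extends outward. SAXS peaks give the centre-to-centre distance, and subtracting twice the fitted outer radius gives the wall-to-wall gap.

Could the spin set that gap? It concentrates the microtubules, but the load ends before measurement, and hydrated, flexible Tau layers should re-expand in the overlying buffer. Both isoforms get the same spin, and the Tau-free control shows what pelleting alone produces, so it is unlikely to create or reverse a difference.

With binding repeats and Tau:tubulin ratio matched, the hypothesis predicts **a larger wall-to-wall spacing for the longest isoform**, with similar radii. The increase should be less than proportional to residue count, because the domains are disordered coils.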